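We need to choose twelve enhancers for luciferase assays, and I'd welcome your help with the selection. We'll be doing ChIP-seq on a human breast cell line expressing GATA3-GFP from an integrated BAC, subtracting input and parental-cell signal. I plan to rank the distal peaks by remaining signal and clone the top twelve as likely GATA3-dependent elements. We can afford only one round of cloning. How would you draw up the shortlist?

Before ranking, find out how many peaks fall within the BAC's full genomic coordinates. In flies expressing Atf3 from a BAC, that region contributes about a quarter of the calls after the same subtractions you propose. It isn't established how far this extends to human cells, but a similar excess could spend your cloning budget on DNA whose main distinction is lying near GATA3.

Multiply your total peak count by the clone length and divide by the mappable genome size. Compare the observed count with that figure and with clone-length windows on both sides, since real enhancers cluster too.

If there is no excess, mark the region in your records and rank everything together.

If there is, remove its peaks from the ranking and record them. Reconsider one only with added support, such as a motif learned from outside peaks that seldom occurs in random, peak-sized windows inside. Before giving it a cloning slot, confirm binding by ChIP-qPCR with a GATA3 antibody in the parental cells. Fill the remaining slots with the best reproducible distal peaks elsewhere.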